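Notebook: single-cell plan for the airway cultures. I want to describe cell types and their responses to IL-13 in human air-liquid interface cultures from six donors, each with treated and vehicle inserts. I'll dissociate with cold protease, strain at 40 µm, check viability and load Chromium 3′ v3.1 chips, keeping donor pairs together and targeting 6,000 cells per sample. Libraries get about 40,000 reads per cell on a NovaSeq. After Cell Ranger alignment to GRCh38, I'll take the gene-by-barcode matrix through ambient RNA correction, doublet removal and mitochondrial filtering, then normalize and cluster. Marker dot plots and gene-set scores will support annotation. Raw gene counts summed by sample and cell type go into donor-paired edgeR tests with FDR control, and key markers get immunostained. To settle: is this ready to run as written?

IL-13 pushes airway epithelium toward mucus production, so the first thing to consider is whether treated inserts will be sampled differently from controls. Sticky goblet cells and fragile ciliated cells can be lost during dissociation and straining. That limits how literally you can read captured proportions, but your aim is to describe cell types and their responses. Cold protease limits handling-induced transcription, and immunostaining provides a check that does not depend on cell capture.

Ruptured secretory cells could also spread transcripts such as MUC5AC into other droplets, mimicking a response in every cell type. You already correct for ambient RNA and remove doublets. Provided that raw counts means unnormalized counts from that cleaned matrix, they suit edgeR, and staining will help establish which cells really express the key markers. Mitochondrial filtering can penalize healthy ciliated cells, but choosing the threshold from the observed distributions is an ordinary part of the step you have planned.

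Three-prime sequencing cannot resolve most isoforms, but your questions are at gene level, and long mucin transcripts are still counted from their ends. Roughly 72,000 cells at this depth should resolve basal, secretory, goblet and ciliated populations. Ionocytes and tuft cells may be too scarce for testing, which limits coverage without undermining the main comparisons.

Finally, treatment can change cell identity, so some of the response will appear as movement between clusters, and goblet cells may be sparse in vehicle samples. Annotating with several markers and gene sets lets you recognize that as biology. Keeping donor pairs together protects the treatment contrast from chip effects, and summing by sample correctly makes the donor the unit of replication.

I am fairly confident that none of these risks calls for a redesign, and I would run it as written. The remaining uncertainty mostly concerns rare populations and exact cell proportions, while the design should give you a sound description of the major cell types and their IL-13 responses.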